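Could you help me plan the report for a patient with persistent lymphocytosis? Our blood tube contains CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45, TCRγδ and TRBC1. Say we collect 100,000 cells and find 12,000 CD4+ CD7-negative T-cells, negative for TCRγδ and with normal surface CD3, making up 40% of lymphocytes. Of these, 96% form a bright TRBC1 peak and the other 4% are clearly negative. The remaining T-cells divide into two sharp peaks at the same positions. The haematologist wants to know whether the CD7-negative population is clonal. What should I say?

With those readings, you should say that it is clonal. The ordinary TRBC1 percentage answers the question.

TRBC1 alone becomes hard to interpret when a subset stains dimly, between the negative and positive peaks. That happens in both benign and neoplastic samples, and such events cannot be forced onto either side of a cutoff. Your cells are all either bright or clearly negative, and their surface CD3 is normal, so the usual reading applies. Here is how I would work through the file.

1. Gate lymphocytes using CD45 and scatter, and select the CD3-positive, CD19-negative, TCRγδ-negative cells.

2. Draw the CD4+ CD7-negative gate just as you describe. It is defined without reference to TRBC1, which makes the TRBC1 distribution inside it meaningful evidence.

3. Record the event count. Your 12,000 events are far above the minimum of 200 for an assessed subset.

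4. Place the boundary in the gap between the two peaks. Divide the TRBC1-positive events by all events in the gate, and multiply by 100.

5. Apply the standard limits, under which positivity below 15% or above 85% indicates clonality. A polytypic population contains a substantial share of both positive and negative cells, as the patient's other T-cells would. At 96%, your population is well beyond the upper limit.

6. Describe its size and full phenotype, including CD2 and CD5 expression. The haematologist will weigh those with the clinical picture to decide whether the clone represents a malignancy.

The tube you have planned is sufficient, and you need no further stain or molecular assay to answer this request. If the numbers come out as you suppose, issue this report: "A clonal CD4-positive, CD7-negative αβ T-cell population is present, comprising 40% of lymphocytes, with normal surface CD3 and 96% TRBC1 positivity."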